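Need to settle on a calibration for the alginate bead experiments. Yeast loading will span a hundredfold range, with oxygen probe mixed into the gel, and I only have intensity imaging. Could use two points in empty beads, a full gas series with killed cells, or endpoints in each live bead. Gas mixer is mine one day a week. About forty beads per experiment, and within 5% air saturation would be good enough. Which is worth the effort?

Take endpoints in each live bead, and spend one mixer day on a killed-cell series to establish the curve shape. A hundredfold range of yeast changes scattering and background too much for an empty-bead calibration to transfer.

- On the mixer day, image killed-cell beads at low, middle and high loading at 0, 10, 25, 50 and 100% air saturation. Subtract matching dye-free blanks and fit I0/I against oxygen, where I0 is the anoxic intensity.
- After each experiment, get the zero by flushing with glucose medium sparged with nitrogen, which needs no mixer.
- Then stop respiration, for example with about 10 µM antimycin A for Saccharomyces, and flush with aerated buffer until the signal plateaus. Respiring beads can stay anoxic inside even in aerated medium. Check that more inhibitor changes nothing in your densest beads.

Hold the beads under mesh in one chamber, at constant temperature, so that all forty share two solution changes and stay aligned for pixelwise calibration.

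To check your 5% target, calibrate a few separate killed beads from their endpoints and see whether you recover the intermediate gases. If the ratio of anoxic to air intensity proves consistent within each loading, you can drop the inhibitor step and take only each bead's zero.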